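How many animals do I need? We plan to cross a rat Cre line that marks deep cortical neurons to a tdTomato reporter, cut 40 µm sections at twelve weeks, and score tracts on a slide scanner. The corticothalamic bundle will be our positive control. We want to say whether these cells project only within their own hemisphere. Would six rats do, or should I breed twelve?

Before choosing a number, look at what your control certifies. It shows that an abundant target is detectable, whereas your claim concerns a possibly scarce one. A signal below threshold stays there in every replicate. Yeast researchers see this with Chk1 blots, where normal protein gives an obvious phosphorylated band but a weakly modified mutant looks negative until it is enriched and probed more specifically.

Your bundle is their obvious band, and twelve rats could agree on a false "same side only". In mouse layer 6b, Ai14 can show thalamic axons while wholly missing callosal ones, probably through weak labeling. For your rats that's only a suspicion, but one visible tract can't validate an empty one.

Spend the first animals on a strong Cre-dependent AAV expressing membrane-bound GFP, injected unilaterally. Mouse starting points are 200 nL and three to four weeks, so include larger injections and several areas. Check that green somata are reporter-positive and stay at the source, then search the opposite cortex and the callosum. Decide on replication after that, using the viral method for any claim of absence.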